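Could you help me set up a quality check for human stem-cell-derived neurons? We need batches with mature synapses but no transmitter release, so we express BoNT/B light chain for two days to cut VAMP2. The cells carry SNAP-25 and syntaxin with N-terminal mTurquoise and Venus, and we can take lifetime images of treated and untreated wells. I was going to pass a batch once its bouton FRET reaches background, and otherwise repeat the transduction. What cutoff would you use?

Put the cutoff on the axon shafts, because your bouton rule would reject fully silenced batches. Without intact VAMP2, fusion stops and post-fusion cis complexes clear from the whole axon. SNAP-25 and syntaxin still associate in boutons, probably in binary form with help from the active zone. A little over a tenth typically stays bound, and more light chain should not be expected to remove it.

1. Obtain the bound fraction, A1, as the normalised fast amplitude of a two-exponential fit that accounts for incomplete decay. Keep acceptor expression matched and near endogenous levels.
2. In untreated wells, subtract A1 in adjacent shaft without docked vesicles from A1 in each bouton. This difference is roughly what silenced boutons should keep.
3. Pass batches whose shafts approach donor-only background and whose staining shows loss of intact VAMP2.
4. Confirm that a syntaxin/syntaxin pair gives negligible binding, to exclude crowding.

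The rough size comes from cultured cortical neurons, so establish it in your own line. Do not score surviving hotspots as release-ready terminals.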